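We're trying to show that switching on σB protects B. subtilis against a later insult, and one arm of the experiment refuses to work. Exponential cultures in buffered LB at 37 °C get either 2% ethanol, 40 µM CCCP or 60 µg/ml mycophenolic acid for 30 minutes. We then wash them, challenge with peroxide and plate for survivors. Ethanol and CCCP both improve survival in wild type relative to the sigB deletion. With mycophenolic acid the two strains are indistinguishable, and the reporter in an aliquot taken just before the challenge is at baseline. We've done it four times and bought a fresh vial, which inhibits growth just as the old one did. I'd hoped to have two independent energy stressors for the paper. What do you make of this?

My best bet is that 30 minutes is too short for mycophenolic acid (MPA), so you're challenging before σB comes on. CCCP blocks ATP production directly and acts within minutes. MPA depletes guanine nucleotides, which probably explains why a reporter can take about three hours to rise halfway, then stays high. Your ethanol and CCCP arms show that the assay works.

Timing varies with the setup, so follow the reporter hourly for ten hours by microscopy or cytometry, then challenge on the plateau, perhaps at six to eight hours. Keep MPA and solvent control cultures exponential by diluting into matching warm medium, since stationary phase also activates σB. Record growth and pre-challenge viable counts for both strains, because prolonged nucleotide depletion could itself alter survival.

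If the reporter stays low, there are two other possibilities:

- The response could be confined to a few cells. A small bright fraction would point this way, but would make a poor pretreatment for a bulk survival assay.
- GTP depletion could be limiting reporter production, or a fluorescent reporter may not have matured. Measure ctc or gsiB RNA at 0, 10, 20 and 30 minutes and then hourly, with CCCP alongside. The matching survival of your two strains already argues against a hidden early response.

If longer treatment fails, I'd use glucose limitation, which acts independently of an ionophore. Grow cells in defined medium with about 0.05% glucose, and challenge 30 to 60 minutes after growth stops, once the reporter has risen. Starvation also gives σB-independent peroxide resistance, so retitrate the challenge and compare treated and untreated cells of both strains. If you want to stay in LB, try sodium azide at roughly 0.5 to 5 mM, washing thoroughly because it inhibits catalase. Phosphate limitation is another good fallback.

Include an rsbP deletion, which should lose induction by CCCP and your second treatment while still responding to ethanol. That is what will justify calling both energy stresses. Keep the 30-minute MPA result too, as a control for drug exposure before σB induction.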